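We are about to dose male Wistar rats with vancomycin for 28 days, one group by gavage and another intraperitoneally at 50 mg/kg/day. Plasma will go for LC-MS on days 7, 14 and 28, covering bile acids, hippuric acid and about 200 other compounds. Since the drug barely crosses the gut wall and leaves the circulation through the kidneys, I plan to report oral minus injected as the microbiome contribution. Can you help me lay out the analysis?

Expect your injected rats to lose secondary bile acids and hippuric acid too, so that subtraction could understate the microbial contribution. Renal clearance does not rule out intestinal exposure.

Give each route its own vehicle group, calculate treatment contrasts, and cluster their t-values. Abandon the subtraction if both routes cluster together and several secondary bile acids fall repeatedly.

Taurine-conjugated primary bile acids track gut exposure more selectively than hippuric acid, but may rise only with gavage, which would not clear the injected arm. The evidence is indirect, so measure fecal vancomycin and community composition in both arms.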